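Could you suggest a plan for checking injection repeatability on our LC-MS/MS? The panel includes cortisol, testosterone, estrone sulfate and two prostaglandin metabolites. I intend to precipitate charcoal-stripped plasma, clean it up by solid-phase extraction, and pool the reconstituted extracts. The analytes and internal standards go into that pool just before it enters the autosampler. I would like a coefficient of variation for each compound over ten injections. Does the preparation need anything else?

Repeatability data arise from sampling one finished solution many times, so their scatter reflects the injector, the chromatography, the ion source and peak integration. Your preparation suits that purpose.

Pretreatment matters when analytes have to travel through the extraction. In stripped plasma spiked before precipitation and solid-phase extraction, phosphoric acid lowers recovery of panels like yours, and a brief proteinase K digestion raises it. Your compounds go into the finished extract. They never pass through the precipitation or the sorbent, so there is no extraction loss for a pretreatment to change.

Prepare enough blank extract by your usual procedure to cover ten injections and the vial's dead volume. Spike it to the middle of your calibration range, add the internal standards and mix. Equilibrate the column, make the ten injections, and integrate them all with the same settings. For each compound, divide the standard deviation by the mean and multiply by 100. Report that percentage for both the raw peak area and the ratio to internal standard.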